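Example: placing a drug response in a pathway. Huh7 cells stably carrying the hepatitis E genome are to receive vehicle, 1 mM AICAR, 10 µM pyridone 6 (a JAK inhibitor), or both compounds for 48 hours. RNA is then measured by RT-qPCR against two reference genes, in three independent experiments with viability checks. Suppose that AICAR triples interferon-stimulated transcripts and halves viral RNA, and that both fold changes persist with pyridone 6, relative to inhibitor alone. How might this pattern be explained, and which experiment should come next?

Comparing the combination with inhibitor alone sensibly removes pyridone 6's own effect on baseline transcripts and replication. That cancellation could mislead you if blockade were partial, since basal and induced signalling might shrink proportionally and preserve the ratio. However, 10 µM is far above the concentration normally needed to inhibit JAKs, so enough residual signalling to preserve both responses fully is unlikely.

AICAR-treated cells also differ metabolically and may grow more slowly while remaining viable, which could shift your reference genes. But a normalisation error would move viral and interferon-stimulated RNA in the same direction, so it cannot explain one tripling while the other halves.

The likeliest reading is that AICAR induces these genes and lowers viral RNA independently of JAK signalling, although the genes need not cause the antiviral effect. It could act through AMPK, perhaps engaging TBK1 and IRF3, or by disturbing nucleotide pools, which can both induce these genes and restrict replication. Next, I would repeat the AICAR treatment with and without knockdown of both AMPK catalytic subunits, alongside a uridine rescue arm. Measure ACC phosphorylation to confirm the knockdown works and that uridine has not simply blocked AICAR uptake, and include interferon-alpha with and without pyridone 6 to document blockade at 48 hours.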